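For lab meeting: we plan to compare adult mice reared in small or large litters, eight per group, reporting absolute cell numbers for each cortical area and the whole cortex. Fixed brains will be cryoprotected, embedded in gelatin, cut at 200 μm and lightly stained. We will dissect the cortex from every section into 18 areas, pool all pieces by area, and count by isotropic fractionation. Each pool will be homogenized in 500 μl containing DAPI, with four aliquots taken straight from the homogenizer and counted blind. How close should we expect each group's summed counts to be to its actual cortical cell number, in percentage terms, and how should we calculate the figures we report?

It is tempting to quote the counting error, a few percent. That assumes the aliquots represent the suspension, its volume is known, and every cell in the original cortex contributes one recognizable nucleus.

Sampling looks manageable. Roughly ten million or more cells across 18 pools gives around a million nuclei per millilitre. With good mixing and several hundred counted per pool, Poisson error is about 5% per area and 1–2% for the sum. Misplaced internal boundaries cancel in the total, and blinding handles observer expectations. Sampling from the homogenizer avoids transfer losses, although tissue and gelatin add volume, so using the nominal 500 μl would undercount by a few percent.

Recovery is the weak assumption. With nuclei around 8 μm across, about 4% will meet a cut in 200 μm sections, and those may be lost or counted twice. That effect is limited, but others have no such geometric bound. Each cortex becomes hundreds of small, stained pieces. Edges can be left behind in dissection, residual gelatin can trap nuclei in clumps, and grinding harder can break those already freed. All four aliquots would share the deficit and could agree beautifully. Averaging eight mice would not remove it. If large litters produce smaller cortices, a fixed loss per piece would also take a larger fraction from that group, exaggerating the difference.

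So I cannot give a defensible percentage accuracy from this design. The sums risk being low by considerably more than the counting error, and the shortfall needs measuring. In a few additional mice from each rearing group, I will put one hemisphere through the full procedure and fractionate the opposite cortex unsectioned, alternating sides.

I will calculate each area as nuclear concentration times actual suspension volume, including any dilution, and sum within each mouse. I will report raw counts alongside totals divided by that group's sectioned-to-intact recovery ratio, propagating its uncertainty and accounting for shared litters. These will be estimates calibrated to intact-tissue fractionation, and corrected area counts will additionally assume uniform recovery across areas.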